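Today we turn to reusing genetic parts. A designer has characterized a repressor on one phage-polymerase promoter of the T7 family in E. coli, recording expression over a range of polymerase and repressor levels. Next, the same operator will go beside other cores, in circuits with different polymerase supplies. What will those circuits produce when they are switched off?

Binding competition alone predicts background, but the real off state rises with drive: x = T/K_A, polymerase divided by the core's activation constant. Piling on repressor, R, cannot erase this leak. We therefore add it explicitly:

G = β + αx^m/[1 + x^m + (R/K_R)^n] + δx.

An unrepressed titration supplies background β, maximum α, K_A and the fitted exponent m. A repressor titration supplies K_R, n and a plateau. Subtract β from that plateau and divide by x, and you have δ. Those three repression parameters travel with the operator arrangement as cores and polymerase levels change.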